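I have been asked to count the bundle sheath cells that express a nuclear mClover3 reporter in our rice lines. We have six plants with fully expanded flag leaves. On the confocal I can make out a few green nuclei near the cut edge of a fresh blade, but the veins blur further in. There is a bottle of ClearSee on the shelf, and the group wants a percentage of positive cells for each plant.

My count depends on mClover3 surviving ClearSee, and brief fixation could leave transparent leaves with falsely dark nuclei. The 1.5 hours that suits mTurquoise2, mKOκ and tdTomato won't do here. I need both to scrape the adaxial surface two or three times and to fix for three hours in 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times initially, then every 15 minutes. With mNeonGreen, even scraping or overnight fixation would be inadequate. The evidence is only qualitative, so I'll first compare live, fixed and cleared pieces of one positive leaf.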